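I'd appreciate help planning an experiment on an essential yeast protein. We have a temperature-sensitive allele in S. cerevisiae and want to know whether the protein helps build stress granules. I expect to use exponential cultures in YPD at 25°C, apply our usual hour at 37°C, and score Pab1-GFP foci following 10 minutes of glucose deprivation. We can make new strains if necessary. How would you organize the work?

Start by finding a treatment that wild type tolerates. Your usual hour suppresses this granule response all by itself, so a mutant with few foci would not show that your protein matters.

First, prepare wild-type samples that spend 0, 10 and 60 minutes at 37°C. Score each after 10 and 30 minutes of deprivation, next to cells that keep their glucose. Recovery with longer deprivation has yet to be shown, so treat the second time point as a test. Compare it with unshifted cells at 10 minutes, because normal granules are beginning to clear at 30.

Second, choose the schedule. Should the hour leave induction intact in your setup, stay with it. Should it only slow induction, later scoring is an option. If induction remains low, drop the hour and resuspend the cells in prewarmed 37°C medium for 10 minutes before taking away glucose.

Third, validate that short shift. Shifted wild type and the mutant left at 25°C must both produce granules, and an independent assay must show that the shifted mutant has lost activity. Ten minutes suffices to lower granule formation in esa1-L254P, but yours could be a slower allele. Without the activity assay, normal granules might just mean that the protein is still working.

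Fourth, since you can build strains, consider avoiding heat entirely. Replace the gene's promoter with a tetracycline-repressible one and treat with 10 μM doxycycline for 2.5 hours. This is compatible with granule formation and can uncover a defect. Look for a drop in the protein by Western blot, and make sure wild type given doxycycline still produces foci.

Run the wild-type series this week, then commit to a treatment that both spares its response and demonstrably takes your protein out of action.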